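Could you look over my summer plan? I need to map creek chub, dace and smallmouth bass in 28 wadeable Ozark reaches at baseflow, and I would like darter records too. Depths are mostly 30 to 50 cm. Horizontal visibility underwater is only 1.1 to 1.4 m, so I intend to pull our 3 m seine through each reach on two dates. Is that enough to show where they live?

Keep the two dates, but make snorkeling your main method. Your limited visibility will cost you detections with the seine as well, and snorkeling can still come out ahead at about 1 m. For chub, dace and bass, it often produces two to three times the detections. Your depths suit it too, since it improves up to around 40 cm while seining gains nothing.

Confirm on arrival that visibility is above 1 m, and use capture gear if it is not. In good daylight, send one or two observers upstream through 100 to 200 m at about 2 m per minute, walking and scanning the thinnest water. Write down clarity, depth, velocity and temperature.

Bring the seine for a subset of reaches, and haul it after the snorkelers finish. This matters especially for darters, where neither method is clearly better and identification may require specimens.

Then fit an occupancy model using species, method, your four measurements and depth squared, letting species, clarity and depth effects differ by method. With detection p, two independent visits miss (1 − p)² of occupied reaches. Add visits wherever that figure or its upper bound is too high.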